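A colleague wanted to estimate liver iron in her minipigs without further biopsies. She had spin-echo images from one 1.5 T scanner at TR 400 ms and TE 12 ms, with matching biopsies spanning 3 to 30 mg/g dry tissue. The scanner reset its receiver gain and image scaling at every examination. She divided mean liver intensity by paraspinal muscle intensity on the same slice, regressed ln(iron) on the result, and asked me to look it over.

Dividing by muscle can add more scatter than it removes when one scanner runs with stable settings, especially at short TR and iron below about 34 mg/g. There is then little scaling to cancel, and plain liver signal is the better starting point. Her gain and scaling changed at every examination, however, so her raw intensities are not comparable. Muscle on the same slice shares those changes, and division cancels them. Her choice is right, and I told her to go ahead with ln(iron) = a + b × (liver/muscle).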